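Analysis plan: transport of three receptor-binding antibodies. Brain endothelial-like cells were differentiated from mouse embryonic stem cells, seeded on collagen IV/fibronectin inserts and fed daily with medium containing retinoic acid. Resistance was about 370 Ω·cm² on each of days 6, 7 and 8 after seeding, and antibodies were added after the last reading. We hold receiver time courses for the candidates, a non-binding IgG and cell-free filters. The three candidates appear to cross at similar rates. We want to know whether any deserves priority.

The data will be analysed as collected, using the standard permeability calculation. Similar rates would be suspect had these mouse cells been dosed two or three days after seeding, because they take about a week to tighten and early leakage can mask differences in transport. Here, dosing took place on day 8, with resistance steady and above the 300 Ω·cm² threshold used for antibodies. An immature barrier therefore does not explain the similarity, and no later repeat is needed on that account.

For each insert, we will fit the linear portion of receiver amount against time to obtain dQ/dt. We will calculate Papp = (dQ/dt)/(A × C₀), where A is membrane area and C₀ is donor concentration, and remove the filter contribution with 1/Pe = 1/Papp − 1/Pblank.

Each candidate will be compared with the non-binding IgG and with the other candidates, and differences will be reported with confidence intervals. If none stands out, we will report that this assay gives no basis for priority. Any ranking will require confirmation in animals.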